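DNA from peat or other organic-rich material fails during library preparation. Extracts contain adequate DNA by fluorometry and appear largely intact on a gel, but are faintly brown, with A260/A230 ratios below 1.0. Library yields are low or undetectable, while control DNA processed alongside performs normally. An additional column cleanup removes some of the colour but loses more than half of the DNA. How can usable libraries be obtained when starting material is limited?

Carried-over humic substances are most likely inhibiting the library enzymes, and dilution is the cheapest fix. Prepare libraries from 1:5, 1:10 and 1:20 dilutions with a low-input kit, using about 1 ng and 10 to 12 PCR cycles. Adding BSA at 0.4 µg/µL to the PCR also helps.

To choose a dilution quickly, spike each into a control qPCR and take the least dilute that causes no delay. Humics also distort fluorometry, so requantify after diluting.

If that fails, try a 0.8 to 1× SPRI bead cleanup with two 80% ethanol washes, which usually loses less DNA than silica columns. Persistent colour calls for a dedicated inhibitor removal resin, such as Zymo OneStep. Test on an expendable extract first, and keep supernatants until recovery is confirmed.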